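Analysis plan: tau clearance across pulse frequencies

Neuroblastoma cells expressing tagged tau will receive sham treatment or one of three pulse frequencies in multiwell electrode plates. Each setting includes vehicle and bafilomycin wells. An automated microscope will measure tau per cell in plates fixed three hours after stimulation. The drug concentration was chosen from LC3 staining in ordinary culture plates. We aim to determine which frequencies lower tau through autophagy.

Interpretation at each frequency will depend on showing that bafilomycin still works at that frequency. Electrical stimulation can largely remove the signs of a block, which dose selection in ordinary plates would miss.

Companion plates will carry the same cells and conditions, with drug present throughout. They will be fixed the moment stimulation stops, because three hours of recovery could let markers accumulate again. We will quantify LC3 puncta, confirm with loading-normalized LC3-II blots from matched wells, and treat p62 as supporting evidence.

After confirming that bafilomycin raises LC3-II under sham, we will calculate for each independent experiment:

R = (stimulated bafilomycin − stimulated vehicle) / (sham bafilomycin − sham vehicle).

Where R is well below one relative to replicate variation, we will report the block as unverified and draw no conclusion about autophagy, even if tau falls. Viability and lysosomal acidity measurements will follow. Where R stays near one, undiminished tau loss will count against autophagy.

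Evidence for this interference comes from one laboratory, so we will not assume that it occurs at every frequency.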